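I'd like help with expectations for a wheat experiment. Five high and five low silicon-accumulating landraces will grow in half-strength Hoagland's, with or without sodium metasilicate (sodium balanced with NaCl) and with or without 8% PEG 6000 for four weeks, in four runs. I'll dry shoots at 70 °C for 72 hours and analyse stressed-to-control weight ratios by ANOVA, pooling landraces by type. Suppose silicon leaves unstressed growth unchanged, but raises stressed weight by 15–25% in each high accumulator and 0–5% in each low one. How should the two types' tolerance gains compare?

Let's write tolerance as stressed weight divided by control weight at the same silicon level. Silicon leaves the denominator unchanged, so any percentage rise in stressed weight passes straight into the ratio. If we start from an illustrative 0.60, high accumulators move to 0.69–0.75 and low ones to 0.60–0.63.

Could we simply be weighing deposited silica, which stays behind on drying? It typically makes up roughly a few percent of wheat shoot weight, and the difference between types is smaller still. We would need an extra mineral load of around a sixth of the shoot, appearing only under stress, to explain this gap. That is implausible, especially with unstressed weights unchanged.

Metasilicate is also alkaline, and NaCl balances only its sodium, so we should match pH when making up the solutions. But a pH shift big enough to disturb nutrition should show in the unstressed plants, and it is a poor explanation for a benefit confined to stressed high accumulators.

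Pooling might let one exceptional landrace carry its group, but here all five high accumulators respond more than all five low ones, so the averages represent their members fairly.

We should therefore expect a clearly larger tolerance gain in the high accumulators: 15–25% against 0–5%, a gap of roughly 17–18 percentage points in relative gain at the midpoints. We test that as the silicon-by-type interaction, ideally on log ratios with landrace nested within type, and describe it as tolerance of PEG-induced osmotic stress.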